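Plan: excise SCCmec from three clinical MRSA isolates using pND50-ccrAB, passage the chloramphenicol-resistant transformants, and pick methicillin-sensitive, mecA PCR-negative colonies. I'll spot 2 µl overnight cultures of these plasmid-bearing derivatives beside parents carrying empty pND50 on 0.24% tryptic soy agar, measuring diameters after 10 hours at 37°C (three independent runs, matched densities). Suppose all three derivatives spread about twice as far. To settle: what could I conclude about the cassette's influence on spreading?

Excision by ccrAB was worked out in well-characterised strains with a single cassette between intact attachment sites, and it relies on the recombinase removing that segment and little else. Clinical isolates can carry adjoining elements, such as ACME, that leave with the cassette, and a negative mecA PCR doesn't show the boundaries. To mislead you, though, a neighbouring element would have to be present, be lost and suppress spreading in all three isolates. That is unlikely unless they are close relatives, and sequencing across the orfX junction would settle it.

The spreading assay relies on agr-driven production of surfactant peptides, so passage could matter by selecting regulatory mutants. However, the usual change is loss of agr function, which reduces spreading. You would need three independent gains of similar size, which is a poor explanation for your result.

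Your derivatives also carry extra ccrAB, whereas the parents have empty vector. The backbone and chloramphenicol resistance are matched, leaving only the recombinases. These act at specific DNA sites and have no evident route to increasing surfactant output. Any burden from expressing them should, if anything, shrink colonies, so I wouldn't expect them to double the diameter.

You could reasonably conclude that SCCmec suppresses colony spreading in these three isolates, with its removal roughly doubling the diameter under your conditions. That makes biological sense, since some cassettes carry psm-mec, which dampens agr activity and spreading. The result doesn't identify the responsible gene, implicate mecA or methicillin resistance itself, or extend to every cassette type. I would next type the cassettes, check for psm-mec and add candidate regions back to the excised strains to see which restores the smaller colonies.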